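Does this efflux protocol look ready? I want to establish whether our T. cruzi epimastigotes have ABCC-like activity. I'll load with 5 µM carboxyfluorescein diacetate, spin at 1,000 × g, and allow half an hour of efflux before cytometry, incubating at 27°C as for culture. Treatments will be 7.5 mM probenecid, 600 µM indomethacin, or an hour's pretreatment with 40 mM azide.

Best answer: All your tests share one condition taken over from growing the cells. If that condition keeps the underlying process slow, every way of stopping it looks feeble, and their agreement feels like confirmation.

Your three treatments all rely on control cells dimming appreciably at 27°C. Expect each to shift under about a fifth of the population, which could persuade you that there's no active export.

Keep the doses, but load and run efflux at 37°C, with a 27°C arm in parallel. The growth temperature isn't the most sensitive one for this assay: warming brings the response to roughly a third to a half of cells, probably by accelerating export in controls. Running both will show whether your strain follows suit. Use glucose-free PBS throughout for azide and RPMI for the other two, match controls for medium and temperature, and check viability in all the 37°C tubes.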